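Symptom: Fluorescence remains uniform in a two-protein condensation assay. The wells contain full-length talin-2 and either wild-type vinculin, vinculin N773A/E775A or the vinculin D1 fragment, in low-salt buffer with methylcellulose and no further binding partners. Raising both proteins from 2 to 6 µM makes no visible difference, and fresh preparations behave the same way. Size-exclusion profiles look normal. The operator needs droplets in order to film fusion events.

Likely cause: None of these constructs can link closed talin into a network. Wild-type vinculin is held shut by two head–tail contacts, and the "activated" double mutant retains one. D1 also fails, probably because binding talin does not by itself connect talin dimers.

Remedy: Replace the vinculin before increasing the crowder.

1. Purify full-length human vinculin carrying all of N773A, E775A, K944Q, R945Q and K1061Q.
2. Premix it with talin-2 that retains its dimerisation domain, trying equimolar concentrations from 1 to 6 µM.
3. Dilute into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Allow for salt from the stocks.
4. Image after one hour at room temperature.

Confirmation: Droplets should be round, fuse and recover from bleaching. Adding A50I to the new construct blocks talin binding and should abolish them.

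Limit: The requirement may differ in other buffers, so repeat the construct comparison if you change conditions.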